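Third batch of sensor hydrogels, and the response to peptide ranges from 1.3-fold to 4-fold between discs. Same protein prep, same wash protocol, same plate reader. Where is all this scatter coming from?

My first suspect is the starting fluorescence of the discs. Fold response is very sensitive to its denominator: a disc ending at 400 gives 4-fold from a baseline of 100, but 1.3-fold from 300. Plot your existing raw readings before and after peptide separately, with blank gel subtracted. Scattered baselines with similar endpoints implicate washing or background, while scattered endpoints suggest loading, diffusion or positioning.

These are the causes I'd check, in order:

- The same wash may be doing different things to different discs. Diffusion time scales with thickness squared, so thicker or denser discs retain more of any placeholder peptide you strip out, and also respond more slowly. Weigh the blotted discs, extend the washes on a few, and reread after overnight incubation with peptide. If they converge, cast between plates with 0.5 mm spacers and wash with shaking in a large volume.

- The discs may sit differently in the beam. Reposition and read one disc five times. If that reproduces much of the scatter, use discs that fit the well, remove bubbles and switch to a bottom-read area scan at fixed gain.

- Active sensor may be unevenly distributed, because gelation began during mixing or the protein aggregated. Look for patches or bright specks on an imager, and see whether response follows casting order. Spin the protein first, mix it thoroughly into the precursor and slow the gelation. If you use radical polymerization, uneven exposure can also damage the sensor, so try less initiator or attach it afterward.

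- Peptide may be limiting in the more heavily loaded discs. Add a second dose, and if the signal climbs, use at least a fivefold molar excess over sensor.

I'd do the repositioning test today and the overnight test on six discs spanning the range. If the spread is mainly between batches, look at precursor age and curing conditions first. Should scatter persist, finish each assay with saturating peptide and express the response as a fraction of that disc's own range.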